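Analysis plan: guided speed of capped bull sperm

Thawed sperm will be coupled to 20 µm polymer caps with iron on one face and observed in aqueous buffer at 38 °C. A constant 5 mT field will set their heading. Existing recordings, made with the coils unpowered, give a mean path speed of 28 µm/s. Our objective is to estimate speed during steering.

The provisional estimate will be field-free speed multiplied by 1.6, or about 45 µm/s. Carrying over the unpowered value would assume that the tail beats identically however the head is held. Steering can lengthen the advance per beat without raising frequency, probably because restraining head yaw changes the waveform. As support for this factor is limited, we will record individual swimmers with the field alternately on and off, comparing speed, beat frequency and their ratio. The measured gain will replace 1.6, provided it is reversible and empty caps do not drift.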